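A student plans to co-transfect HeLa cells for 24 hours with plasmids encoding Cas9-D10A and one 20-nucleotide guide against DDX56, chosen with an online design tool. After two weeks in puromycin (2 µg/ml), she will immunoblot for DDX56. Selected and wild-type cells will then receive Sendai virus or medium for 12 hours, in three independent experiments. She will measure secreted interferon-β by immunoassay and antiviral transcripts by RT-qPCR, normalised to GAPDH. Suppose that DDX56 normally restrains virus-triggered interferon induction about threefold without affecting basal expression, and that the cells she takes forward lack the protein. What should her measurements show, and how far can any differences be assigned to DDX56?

My first question is whether the guide could mutate another gene that affects interferon. Cas9-D10A cuts only one strand, and isolated nicks are usually repaired faithfully, so mutations at partly matched sites should be rare. To mislead her, one would have to disable an interferon regulator and be present in much of the selected population. I think that is unlikely.

The same chemistry makes a single guide inefficient at the intended site, since nickase knockouts normally use a pair. I'm taking it as given that her cells lack the protein, and her immunoblot checks this before infection. Low efficiency therefore affects how easily she gets those cells. If the band persists, she will need a paired guide or ordinary Cas9.

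I also wonder about comparing selected cells with unselected ones. Two weeks in puromycin favours stable integrants, and if only a few founders survive, their inherited responsiveness to Sendai virus could differ from the parent line's. A single clone could differ by enough to matter, but a pool of many survivors should average this out. I wouldn't expect selection alone to produce a threefold increase confined to infected cells, particularly if both lines are assayed in puromycin-free medium.

I therefore expect medium-treated cells of both types to show similarly low transcripts, with interferon-β near or below detection. Sendai virus should induce both, with roughly threefold more IFNB1 RNA and secreted interferon-β in the cells lacking DDX56. Downstream antiviral transcripts should generally be higher too, though not necessarily by the same factor, because their responses can saturate. She can reasonably read this as evidence that DDX56 restrains virus-triggered interferon induction. Restoring the lower response by re-expressing guide-resistant DDX56 would make the attribution firm, while identifying the step it acts on would take separate experiments.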